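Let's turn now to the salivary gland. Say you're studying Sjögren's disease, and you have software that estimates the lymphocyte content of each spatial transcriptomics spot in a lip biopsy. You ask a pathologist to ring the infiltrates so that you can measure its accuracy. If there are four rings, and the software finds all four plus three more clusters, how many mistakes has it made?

You can't tell yet. Answering three assumes that everything outside a ring is free of infiltrates. In breast cancer sections, outlines can leave out whole infiltrates, and correct detections are then scored as false positives. In salivary gland, you should treat the completeness of the rings as unknown.

So you get a second opinion, and you make it a fair one. Take the unringed spots whose estimates exceed the upper quartile plus one and a half times the interquartile range. Hide them among an equal number of random other spots from the slide, along with some ringed spots. Why both? The random spots show you background, and the ringed ones show you how an accepted infiltrate scores.

Another pathologist sees only a 100 by 100 micron H&E crop of each, with no groups, estimates or rings, and grades infiltration from one to three. A one-sided Wilcoxon rank-sum test asks whether your candidates beat background. You learn something whichever side was wrong.

For this biopsy, then, credit the four hits, and send the strong spots in the other three clusters for blind grading.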